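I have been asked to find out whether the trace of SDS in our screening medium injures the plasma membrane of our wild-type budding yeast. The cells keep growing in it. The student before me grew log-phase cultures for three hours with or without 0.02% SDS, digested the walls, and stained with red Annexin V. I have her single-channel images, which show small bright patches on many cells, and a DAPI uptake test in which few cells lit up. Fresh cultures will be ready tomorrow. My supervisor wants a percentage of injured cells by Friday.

Untreated budding yeast already expose phosphatidylserine at their bud scars. About half of a growing culture carries a scar, so counting every patch could give me a background of tens of percent. Subtracting the control won't rescue that, because SDS may change the share of mothers, and wounding an already positive mother adds nothing to the count. The old images have no scar marker, so I need new ones.

1. I'll repeat the treated and mock cultures, then digest in buffered 1.2 M sorbitol with about 50 µg/ml Zymolyase 100T for 60–90 minutes at room temperature, stopping while scars are still visible.
2. I'll stain with red Annexin V for 20 minutes, follow with Calcofluor white, and image both channels through each whole cell.
3. I'll reject patches on chitin rings, which are scars, and keep patches on chitin spots. Wounds collect chitin too, so rejecting everything Calcofluor-positive would throw away real damage.
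4. For each culture I'll calculate 100 × (cells with at least one patch outside scars) / (all cells scored), tallying lysed or uniformly stained cells separately.

The evidence for scar staining is thin and comes from digested cells. I'll check that our mock patches mostly sit on rings and that the extra patches after SDS sit on spots.

The faint DAPI result doesn't reassure me either. Calcium-dependent repair seems to close wounds so fast that dye misses most of them. I'll give undigested cells 15 minutes in DAPI medium with nothing added, SDS, 20 mM EGTA, or both. High uptake only with both would support wounding followed by resealing. EGTA may itself sensitize cells, so I won't quote that as an exact wounding rate.

Friday's figure will be the percentage exposing phosphatidylserine outside scars, treated beside mock. It won't tell us how many cells were ever injured.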